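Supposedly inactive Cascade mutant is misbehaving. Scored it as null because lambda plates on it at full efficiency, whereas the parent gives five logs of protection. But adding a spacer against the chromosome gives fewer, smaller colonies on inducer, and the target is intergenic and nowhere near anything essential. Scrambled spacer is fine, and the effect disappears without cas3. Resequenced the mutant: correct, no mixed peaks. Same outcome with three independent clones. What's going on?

Your mutant is most likely weakly active. Toxicity that needs both a matching spacer and Cas3 points to real interference, and plaque counts can miss that entirely, however strongly the parent protects. Lambda probably only has to outrun a slow complex to make a plaque, whereas the chromosome is exposed continuously. An intergenic target is no protection, because Cas3 degrades many kilobases and the DNA damage itself can kill.

The other possibility is that the assays aren't matched. The lambda spacer may be less effective, or induction weaker in top agar, and the parent could tolerate either. Induce before infection and include inducer in both agar layers.

The quickest way to separate these is to put each protospacer, with the same PAM, into the same plasmid backbone and transform cells carrying the matching spacer, induced before you make them competent. For the chromosomal spacer, use a host lacking that site so that induction isn't toxic. Compare mutant, parent, no-spacer and no-cas3 strains over three batches, with a target-free plasmid as the baseline and a seed escape mutant that should transform equally well. Any reproducible, target-specific drop counts as activity. Weak activity against both targets means a partially active mutant, while activity against only one implicates the spacer. If transformation barely drops, follow plasmid loss over 20 to 30 generations without selecting for it.

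If that is ambiguous, repeat the self-targeting with nuclease-dead Cas3, which should restore growth, and look for filamentation or SOS induction. Check your lambda plates too, since smaller plaques can reveal protection that counts miss.

For now, score it as "no detectable lambda protection" and use the no-spacer or no-cas3 strain as your null, since even a Cascade subunit deletion may retain some interference.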